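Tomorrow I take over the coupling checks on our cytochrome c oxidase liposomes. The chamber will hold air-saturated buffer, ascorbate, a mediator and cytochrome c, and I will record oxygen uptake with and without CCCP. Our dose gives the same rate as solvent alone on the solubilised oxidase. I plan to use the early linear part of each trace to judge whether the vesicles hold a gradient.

A ratio of uncoupled to coupled rates reports on the gradient only if nothing else holds back one rate more than the other. That condition fails for one quinol-dependent NO reductase at high NO. In liposomes its substrate clearly inhibits it only after uncoupling, so early slopes give too small a ratio. With that enzyme I would follow both traces to exhaustion and compare them at the same low NO concentration.

Does any of that apply tomorrow? My substrate is oxygen, and nothing in the chamber supplies NO. Inhibition by NO can't arise, so I have no low-NO window to look for. The other thing I would want to know for any enzyme is whether the ionophore changes its rate when there is no gradient, and our detergent comparison already answers that.

I'll fit the early linear slopes, divide the rate with CCCP by the rate without it, and take a ratio reproducibly well above 1 as showing that the batch holds a gradient.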